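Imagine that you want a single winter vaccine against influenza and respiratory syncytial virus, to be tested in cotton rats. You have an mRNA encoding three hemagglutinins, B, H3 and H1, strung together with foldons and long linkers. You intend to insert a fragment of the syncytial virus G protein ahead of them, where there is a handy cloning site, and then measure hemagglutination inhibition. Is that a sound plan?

Leave the B hemagglutinin in front, and put your fragment at the far end or on its own mRNA. We like to draw antigens as beads that can be threaded any way round. Yet in mice, an antigen upstream of B can weaken the response to B, and sometimes to the next hemagglutinin too. Foldons and generous linkers don't rule that out. For cotton rats and this fragment it is only a risk, but avoiding it costs almost nothing. So build the B-first version, and check all four responses with your original vaccine as the control.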